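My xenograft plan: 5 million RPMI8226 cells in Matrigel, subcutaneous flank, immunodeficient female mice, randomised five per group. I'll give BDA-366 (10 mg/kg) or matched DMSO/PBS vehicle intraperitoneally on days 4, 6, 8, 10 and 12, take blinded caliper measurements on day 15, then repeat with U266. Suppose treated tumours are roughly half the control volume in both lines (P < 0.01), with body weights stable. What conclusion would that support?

Randomisation and blinded measurement make allocation or observer bias an unlikely source of a twofold difference. Five mice per group gives an imprecise estimate of effect size, but P < 0.01 in each of two myeloma lines would be hard to put down to chance.

Could five injections of DMSO themselves alter tumour growth? The controls receive the same solvent by the same route on the same days, so any such effect is shared by both groups. To distort the comparison, the solvent would have to act substantially differently in the presence of the drug, and there is no particular reason to expect that at ordinary, tolerated vehicle doses. The difference between groups can therefore be attributed to BDA-366.

The schedule determines how to describe the effect. Dosing begins on day 4, while the implants are still establishing, and measurement comes three days after the last dose. Half the control volume at that point means that early tumour growth was inhibited, without implying that tumours shrank. Stable body weights argue against general sickness or reduced feeding as the explanation, and suggest that this short course was tolerated.

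The result would support the conclusion that BDA-366, given intraperitoneally at 10 mg/kg every other day for five doses, inhibits the early growth of subcutaneous RPMI8226 and U266 myeloma xenografts in immunodeficient female mice, reducing day 15 tumour volume by roughly 50% relative to vehicle without causing weight loss.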